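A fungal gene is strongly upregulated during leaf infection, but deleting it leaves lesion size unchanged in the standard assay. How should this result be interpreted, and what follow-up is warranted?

The gene is dispensable for lesion expansion under these conditions, but it may still contribute to infection. Upregulation shows that a gene responds to the host, and many such genes have no deletion phenotype.

The main explanations, roughly in order of likelihood, are these:

- Other genes compensate. Look for co-expressed paralogues or parallel pathways, check their expression in the mutant, and make a double knockout if there is a clear candidate.
- The assay is too permissive. Wounding, detached leaves and heavy inoculum can hide defects, so try intact, unwounded plants with tenfold and hundredfold fewer spores.
- Lesion size misses the function. Measure infection frequency, early penetration, fungal biomass by qPCR and sporulation.
- The gene matters on another host, or contributes very little. Botrytis antioxidant mutants, for example, can look nearly normal on detached tomato leaves yet be attenuated on intact bean plants. Try a less susceptible cultivar or, if the host range allows, other species in parallel, and test for a strain × host interaction.

First confirm that the coding sequence and transcript are gone, and check whether the confidence interval excludes a meaningful reduction. Then run one dose series on intact plants, comparing the parent with two independent mutants in three runs. Sample around the time expression peaks, since that suggests when the gene acts.

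If a defect appears, confirm it by complementation. If none does, mixed infection with the parent is a sensitive last test, although the parent can mask loss of a secreted product. Otherwise, report no detectable contribution on the hosts and under the conditions tested and move on.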